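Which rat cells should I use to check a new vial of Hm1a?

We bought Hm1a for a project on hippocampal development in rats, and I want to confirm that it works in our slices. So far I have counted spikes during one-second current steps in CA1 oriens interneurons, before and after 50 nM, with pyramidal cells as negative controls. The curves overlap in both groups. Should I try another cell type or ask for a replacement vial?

Keep the vial and the cells, and drive them synaptically. Firing rates during long somatic steps can stay flat while Hm1a is working, probably because injected current bypasses dendritic amplification of synaptic input.

Hold each cell near −60 mV in current clamp, without synaptic blockers. Adjust Schaffer collateral stimulation until ten shocks at 1 Hz give four to six spikes. Then apply Hm1a and repeat at exactly that intensity. Your outcome is the change in spike probability, averaged across cells. At this operating point, a few extra millivolts can convert failures into spikes.

Expect an increase in wild-type pyramidal cells as well as oriens interneurons, even with inhibition intact. NaV1.1 enrichment in interneurons does not make pyramidal cells a negative control. Use time-matched vehicle recordings for that, and watch the fiber volley and field EPSP slope for changes in input.

These expectations come from juvenile mice. If your rat cells still show nothing, try the same vial on juvenile mouse CA1 before blaming the supplier.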